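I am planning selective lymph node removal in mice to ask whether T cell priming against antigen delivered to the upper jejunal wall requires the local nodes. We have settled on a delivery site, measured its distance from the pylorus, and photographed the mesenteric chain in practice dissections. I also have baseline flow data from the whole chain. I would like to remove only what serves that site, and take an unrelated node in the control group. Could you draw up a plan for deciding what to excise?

Base the excision on a map made with black Chinese calligraphy ink in separate mice. It stays near the needle and marks the receiving node within seconds.

The tracer matters more than anything else here. With 2% Evans blue or Chicago blue, color spreads along the bowel and node chain, and you could remove too much. With India ink or graphite, the deposit stays local without visible drainage, and you would have no target. Make sure nobody orders India ink as an equivalent.

1. Obtain calligraphy ink, preferably AMI, and test it in the ileum of an anesthetized mouse. Use it as supplied, since no best dilution is known. Pass the bottle if the deposit remains compact and a vessel and node darken within a minute.
2. In a fresh anesthetized animal, expose your jejunal site and the nodes. Start the video before injecting.
3. Hold a 29G needle horizontally with its bevel upward and deliver 10 µl. A small pocket beneath the serosa shows that you have stayed out of the lumen.
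4. Trace each darkened vessel to its node and take a photograph at one minute. If well-formed pockets produce nothing, switch ink before revising your technique.
5. Number the four small-intestinal nodes from proximal to distal. Upper jejunum should reach the first and second, so be prepared to remove both.
6. In other mice, inject fluorescent antigen at the same position and examine every node by flow cytometry after 24 hours. Labeled dendritic cells should appear only in the mapped nodes. Use one tube per node, because pooling can weaken the signal roughly fourfold.
7. Excise the confirmed nodes in your experimental group, and choose control nodes that were negative by both readouts.

The preference for this ink comes from qualitative observations of a single brand of each type in mouse gut subserosa, so complete the bottle test and antigen check before committing your surgical cohort.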